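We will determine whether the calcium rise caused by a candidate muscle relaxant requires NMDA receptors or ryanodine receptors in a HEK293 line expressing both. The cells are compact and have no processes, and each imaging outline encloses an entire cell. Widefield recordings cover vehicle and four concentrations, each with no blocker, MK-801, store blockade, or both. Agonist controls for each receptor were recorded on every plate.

Inhibitor results can mislead when imaging samples only the cell bodies of branched neurons, because NMDA receptor influx, probably in neurites, goes unrecorded. Here each outline contains the whole cell, so no compartment is left out. We will use the ordinary analysis with one region per cell.

We will first verify from the agonist controls that both receptors respond and that their blockers work. After subtracting background, we will calculate (F − F₀)/F₀, taking F₀ as the mean before addition. Responses at one and five minutes will be averaged within wells, with independent platings serving as replicates.

Wherever the candidate produces a clear response, fractional block will equal 1 − (candidate with blocker − blocker alone)/(candidate − vehicle). We will give each estimate with its confidence interval.

A rise that is lost under store blockade and preserved under MK-801 will be reported as store dependent, with no detectable NMDA receptor contribution in this line. Reduction by MK-801 will indicate receptor involvement. The question requires no additional masks or uptake assay.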